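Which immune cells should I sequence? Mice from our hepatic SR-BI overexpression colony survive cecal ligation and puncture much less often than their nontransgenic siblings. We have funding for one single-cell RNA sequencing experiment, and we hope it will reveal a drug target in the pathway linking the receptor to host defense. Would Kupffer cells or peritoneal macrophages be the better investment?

Hold off on both, because either could mainly show you the signature of corticosterone deficiency. Liver overexpression alone can leave the adrenals almost without stored cholesterol before sepsis starts.

Check resting adrenal lipid with Oil Red O, and compare septic corticosterone with that of siblings. Then run four survival arms, assigning transgenics and siblings to steroid replacement or vehicle. Measure benefit within each genotype, since steroid harm to siblings can masquerade as rescue. If lipid, hormone and rescue all implicate the adrenals, carry those four arms into sequencing before choosing targets.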